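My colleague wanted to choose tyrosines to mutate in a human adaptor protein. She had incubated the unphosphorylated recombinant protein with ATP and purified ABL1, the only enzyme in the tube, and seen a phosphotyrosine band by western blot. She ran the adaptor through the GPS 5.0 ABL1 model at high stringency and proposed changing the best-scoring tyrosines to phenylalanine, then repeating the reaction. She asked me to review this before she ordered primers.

Her plan is sound, and high stringency is a sensible setting.

Strict GPS tyrosine cutoffs cause trouble when predicted substrate sets are used to tell kinases apart. Going from a 15% to a 4% false-positive rate makes those sets more alike, even for distant relatives, possibly because the models all favour well-studied sites. An enrichment analysis of cell lysates would therefore call for measuring overlap and study bias before settling on a threshold.

Here, ABL1 was the only enzyme present, so the kinase's identity is already known. Whether other models also favour her tyrosines has no bearing on which residues to mutate. She needs a short list with few false positives, which is the ordinary purpose of a strict cutoff.

She should order the primers and run the mutants beside the wild-type protein, with equal loading and a reaction lacking ATP. The predictions remain candidates until that test is done. If substantial signal persists, she can move down the ranking or map the remaining sites by mass spectrometry.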